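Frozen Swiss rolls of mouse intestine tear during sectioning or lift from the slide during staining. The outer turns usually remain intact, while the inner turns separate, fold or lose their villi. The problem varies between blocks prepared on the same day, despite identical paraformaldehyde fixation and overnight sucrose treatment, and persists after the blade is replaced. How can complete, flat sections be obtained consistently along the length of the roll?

Most likely, OCT is not getting between the inner turns, leaving them unsupported. Differences in rolling tightness would explain the variation between blocks.

- Gaps or ice in the block face indicate poor embedding. Roll loosely, blot off sucrose, soak in 1:1 OCT and 30% sucrose for two hours, then in OCT for one hour. Remove bubbles and freeze in isopentane on dry ice.
- Ragged central villi despite continuous OCT suggest underfixation. Fix the opened gut flat for an hour before rolling, then continue overnight.
- Intact sections that lift later need better adhesion. Use charged slides, dry for an hour and wash gently.

Cut at 10 to 14 µm after equilibrating to −20°C. Existing blocks can be thawed and re-embedded, or sectioned by tape transfer if irreplaceable.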